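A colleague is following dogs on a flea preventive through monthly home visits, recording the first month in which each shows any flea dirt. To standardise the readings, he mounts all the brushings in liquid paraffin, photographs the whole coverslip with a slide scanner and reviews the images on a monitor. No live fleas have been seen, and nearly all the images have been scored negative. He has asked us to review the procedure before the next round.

Set aside half of every dry sample for a wet-paper test before anything touches oil. The scanner makes a permanent record, but the reader must still pick out one or two fragments from a crowded field. Water draws their blood out into halos that are far easier to notice. Since the first dirt to appear is likely to be sparse, images alone may date it late or miss it entirely.

At each visit, he should remove hair and bloody crusts, halve the debris and scatter one share over white blotting paper. He should apply three drops of water, leave it drying for ten minutes, then tap the back and check for reddish halos. The other share can be scanned as before. The endpoint is the first visit with a halo or a characteristic dark red particle, with the skin checked for bleeding if only paper is positive.

Earlier negatives should be labelled as based on images alone. Conventional microscopy misses roughly half of detectable positives in dogs, but the loss with a scanner is uncertain. Tallying both results at each visit will show how much paper adds.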